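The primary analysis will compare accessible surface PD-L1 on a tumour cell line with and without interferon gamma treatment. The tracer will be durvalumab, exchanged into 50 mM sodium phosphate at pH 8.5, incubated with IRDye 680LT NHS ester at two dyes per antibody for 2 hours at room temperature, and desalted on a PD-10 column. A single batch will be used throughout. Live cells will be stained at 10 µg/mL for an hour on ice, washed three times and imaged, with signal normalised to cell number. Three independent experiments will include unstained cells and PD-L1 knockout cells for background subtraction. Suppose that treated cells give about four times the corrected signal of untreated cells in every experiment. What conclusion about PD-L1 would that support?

NHS labelling was developed for purified proteins such as IgG. It relies on an amine-free buffer and on enough exposed lysines that few modifications fall in the binding site. Durvalumab is a conventional IgG1 in these respects, and the phosphate exchange removes competing formulation components.

Dye could still impair binding, but two dyes spread over roughly 80 to 90 lysines should leave most sites intact. At 10 µg/mL, about 67 nM, the tracer is far above durvalumab's nanomolar or better dissociation constant, so even a tenfold affinity loss would leave occupancy high. Because one batch stains both groups, any inactive fraction affects them alike and cannot create a fourfold difference.

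Interferon gamma might also raise nonspecific uptake. However, durvalumab's Fc is engineered for low receptor binding, ice suppresses internalisation, and knockout cells measure dye stickiness. Treating the knockouts in parallel covers any induced background, which is unlikely to approach this effect.

The result supports the conclusion that interferon gamma increases antibody-accessible surface PD-L1 about fourfold per cell in this line, consistent with its known induction of PD-L1. The exact ratio is less certain if untreated signal lies near background, and it does not give absolute molecule numbers.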